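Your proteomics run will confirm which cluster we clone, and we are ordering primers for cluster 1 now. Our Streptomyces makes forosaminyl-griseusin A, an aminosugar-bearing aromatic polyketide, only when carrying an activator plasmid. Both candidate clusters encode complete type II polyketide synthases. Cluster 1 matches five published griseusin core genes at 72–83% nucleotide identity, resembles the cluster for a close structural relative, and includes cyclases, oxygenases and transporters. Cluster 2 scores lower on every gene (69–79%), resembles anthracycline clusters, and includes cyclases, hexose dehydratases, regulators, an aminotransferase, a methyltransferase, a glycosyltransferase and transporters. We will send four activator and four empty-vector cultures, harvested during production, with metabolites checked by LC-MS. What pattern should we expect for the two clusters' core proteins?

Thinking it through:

Cluster 1's lead is only three or four percentage points, and the two ranges overlap across most of their width. Type II core genes are conserved across quite different products, and Streptomyces DNA, at about 72% GC, further favors nucleotide matches. Winning on all five genes sounds stronger, but linked genes share a history, so that is closer to one observation than five. Those genes mainly build the backbone and say little about its decoration.

Your product also needs forosamine. Making and attaching it takes roughly seven enzymatic steps, including hexose dehydrations, a transamination, N-methylation and glycosyl transfer. Cluster 2 has all four of those enzyme classes, while cluster 1, as you describe it, has none. The anthracycline resemblance is no real objection, because anthracyclines are themselves aromatic polyketides bearing aminosugars. Four matching functions outweigh a few points of identity, although labs report mixed results on whether a lower-scoring cluster with the right tailoring genes is the true producer. Cluster 1 could borrow its sugar from elsewhere, but that requires two cooperating loci where one appears sufficient.

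The proteomics should be able to separate these possibilities. With around 30% variation between cultures, four per group gives roughly 20% uncertainty on a ratio, small beside the severalfold or greater induction expected when a silent pathway turns on. Confusing the two synthases is also unlikely. Even at 80% protein identity, only about 7% of twelve-residue peptides would match if differences were evenly spread, leaving plenty of distinguishing ones. The activator could induce both clusters, however, in which case abundance alone would not identify the producer.

I expect cluster 2's core proteins to rise strongly with the activator, alongside its sugar enzymes and the LC-MS product, while cluster 1's stay low, undetected or unchanged. That is likely rather than certain, but enough to put your current order at real risk of targeting the wrong locus. Hold the cluster 1 primers, run the proteomics as designed, and plan on cloning cluster 2 once its unique peptides confirm selective induction.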